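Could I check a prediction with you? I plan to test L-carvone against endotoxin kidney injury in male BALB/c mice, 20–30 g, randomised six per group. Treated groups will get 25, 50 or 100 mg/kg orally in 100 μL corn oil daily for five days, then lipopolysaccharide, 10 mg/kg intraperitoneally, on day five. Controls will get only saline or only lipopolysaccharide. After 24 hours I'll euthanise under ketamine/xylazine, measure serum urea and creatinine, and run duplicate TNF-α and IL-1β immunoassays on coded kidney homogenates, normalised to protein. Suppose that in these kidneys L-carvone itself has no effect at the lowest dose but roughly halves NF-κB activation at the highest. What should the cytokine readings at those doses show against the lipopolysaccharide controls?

I'll start from the pathway. Lipopolysaccharide at 10 mg/kg strongly activates NF-κB, which drives transcription of both TNF-α and pro-IL-1β. Halving that activation should lower both, though not necessarily by half, because other transcription factors, message stability and IL-1β processing also contribute.

What gives me pause is that only the carvone groups receive corn oil and gavage. Dietary fat and handling stress can modify endotoxin responses, so could the carrier mimic or hide protection? A 100 μL dose is about 90 mg of oil, or 0.8 kcal. That is roughly 5–8% of a mouse's daily energy, and less fat than it already gets from ordinary chow. Substantial effects of dietary oil generally involve much richer feeding over weeks. To change the prediction, five small doses would have to shift kidney cytokines visibly against a severe challenge, or raise them enough to cancel a halving of NF-κB activation. I think a small shift is possible, but one that large is unlikely. The same oil volume also goes to every treated group, so under your assumption the lowest dose effectively serves as a carrier comparison.

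I also wonder about sampling at 24 hours, since circulating TNF-α peaks within the first couple of hours. However, you are measuring kidney tissue after a dose that causes sustained injury, so I would expect both cytokines still to exceed saline values, perhaps with a narrower margin for TNF-α.

I therefore expect TNF-α and IL-1β per milligram of protein to be about the same as in the lipopolysaccharide controls at 25 mg/kg, and clearly lower at 100 mg/kg, perhaps by roughly a third to a half, while probably staying above saline levels. Giving the controls corn oil would make the attribution cleaner, but I wouldn't expect it to change that pattern.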